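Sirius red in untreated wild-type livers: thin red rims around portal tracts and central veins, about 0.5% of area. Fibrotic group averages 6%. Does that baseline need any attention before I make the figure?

No, that baseline is normal. Healthy liver has collagen around portal tracts and central veins, and about 0.5% Sirius red area is what you would expect. Those thin rims show that the stain worked, and 6% is a clear, roughly twelvefold increase.

Go ahead with the figure, showing the control values as measured, without subtracting them or masking the rims.

- Plot percentage positive area with one point per mouse, plus the mean and SD, and use the animal as your n.
- Choose representative images near each group's mean, with matching magnification, white balance and scale bars. Include a portal tract or central vein in the control so readers can see the normal staining.
- State in the methods that the same threshold was used throughout, and how you handled the capsule, large vessels and empty lumens.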